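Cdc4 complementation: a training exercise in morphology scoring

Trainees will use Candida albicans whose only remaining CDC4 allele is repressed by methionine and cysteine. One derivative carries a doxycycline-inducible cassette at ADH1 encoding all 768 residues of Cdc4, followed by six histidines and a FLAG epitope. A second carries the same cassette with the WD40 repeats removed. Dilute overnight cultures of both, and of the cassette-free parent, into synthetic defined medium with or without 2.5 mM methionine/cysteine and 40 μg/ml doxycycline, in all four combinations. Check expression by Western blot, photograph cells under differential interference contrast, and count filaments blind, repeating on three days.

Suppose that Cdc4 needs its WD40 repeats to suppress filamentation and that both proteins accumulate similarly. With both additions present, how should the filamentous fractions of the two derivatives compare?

Your two derivatives are well matched, since they share the parent, integration site, marker and additions. One concern is that methionine and doxycycline can affect Candida morphology independently of Cdc4. Both strains receive the same doses, though, so this would erase the contrast only if the additions drove nearly all cells into filaments or prevented filamentation altogether. Neither is likely in ordinary synthetic defined medium under yeast growth conditions, and your four combinations with the parent would reveal it.

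The tag is something that might not cancel, because it could impair the full-length protein while making no difference to an already inactive deletion. It would have to remove most of the activity to abolish rescue, however, and a short terminal His-FLAG tag is unlikely to do that. Similarly, the deletion protein retains its F-box and could compete with residual native Cdc4 for Skp1. That would add filaments and widen the expected difference.

With both additions present, you should see a clearly lower filamentous fraction in the full-length derivative than in the WD40 deletion. Native CDC4 is repressed in both, but only the full-length protein can recruit substrates such as Sol1 for degradation and maintain mostly yeast-form growth. The deletion strain should filament about as much as the cassette-free parent, or somewhat more, despite its similar Western signal. Rescue need not be complete, so trainees may still find some elongated cells in the full-length culture.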